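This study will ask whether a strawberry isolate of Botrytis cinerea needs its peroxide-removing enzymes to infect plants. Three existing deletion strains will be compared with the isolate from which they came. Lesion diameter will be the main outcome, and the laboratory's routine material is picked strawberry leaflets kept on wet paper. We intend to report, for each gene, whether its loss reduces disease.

Picked leaflets will not decide a negative result. In isolate B05.10, detached tomato largely conceals defects that detoxification mutants, especially those without SOD1, show on attached leaves of other hosts. Whether our isolate behaves similarly on strawberry is unproven, so we will start from the B05.10 design and check our routine assay within it.

All strains will be inoculated simultaneously on detached tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Picked and attached leaflets of same-age strawberry plants will be added, receiving identical droplets. We will use ungerminated conidia at 100,000/mL, three runs, five plants per host and at least three inoculations per plant and strain.

Diameters at 60 hours will be modelled with strain, assay and their interaction, with run and plant as random effects. Each mutant will be contrasted with the parent within each assay, with confidence intervals.

Picked leaflets will remain in use for a mutant if they show its defect as clearly as attached ones do. A gene will be reported as dispensable only if the attached hosts also show no meaningful loss.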